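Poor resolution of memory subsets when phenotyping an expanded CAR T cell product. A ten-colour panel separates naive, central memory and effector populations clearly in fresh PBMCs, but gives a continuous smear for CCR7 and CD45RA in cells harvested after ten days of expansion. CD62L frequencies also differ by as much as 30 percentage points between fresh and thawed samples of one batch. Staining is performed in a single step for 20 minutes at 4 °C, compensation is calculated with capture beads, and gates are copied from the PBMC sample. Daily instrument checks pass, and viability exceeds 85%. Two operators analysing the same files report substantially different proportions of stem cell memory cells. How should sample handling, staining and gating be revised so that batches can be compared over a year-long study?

I would phenotype every batch in the same handling state, stain CCR7 warm, and replace the PBMC gates with a locked template built on expanded cells. Much of the smear is probably real, because cultured T cells express CCR7 and CD45RA along a continuum.

The CD62L discrepancy most likely reflects shedding after freezing and thawing. Ideally, stain fresh cells on a fixed harvest day, at a fixed interval after feeding. If you must freeze, do so for every batch and standardise recovery, for example overnight at 37 °C in the same medium. Recovery can be incomplete, so don't pool fresh and thawed results or let CD62L define your subsets.

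Stain CCR7 first for 15 to 20 minutes at 37 °C with a bright fluorochrome such as PE or BV421, then add the remaining antibodies at 4 °C. Titrate on day-ten cells. Capture beads are fine for antibody compensation, but use cells for the viability dye and check unstained product, since blasts are more autofluorescent.

Gate live, single, CAR-positive CD4 and CD8 T cells separately, using product FMOs for CCR7 and CD45RA. Nearly all expanded cells express CD95, so the stem cell memory count depends heavily on those two boundaries, which probably explains your operators' disagreement. Agree on one definition, such as positive for CD45RA, CCR7, CD27 and CD95 and low for CD45RO, and report it as stem cell memory-like alongside median intensities.

Before locking the method, compare one batch fresh, just thawed and rested, each with warm and cold CCR7 staining. If PBMCs resolve well and the product still smears, accept the continuum. Have both operators analyse blinded files, aiming for agreement within about five percentage points, and use one central analyst if they can't achieve it.

Finally, freeze enough of one expanded batch to include in every run, hold detectors to bead target values, and test new antibody lots alongside the old, especially tandems.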